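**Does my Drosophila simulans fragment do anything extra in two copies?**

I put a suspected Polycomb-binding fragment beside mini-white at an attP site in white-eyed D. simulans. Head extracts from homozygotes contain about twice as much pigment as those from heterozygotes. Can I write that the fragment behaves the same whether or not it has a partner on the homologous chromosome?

**Best answer**

That sentence could dismiss real pairing-sensitive silencing. In D. melanogaster, mini-white alone can far more than double its pigment in homozygotes, depending on the landing site, so a mere doubling may reflect repression. Your species needs its own measured baseline.

Insert the fragment-free reporter at the same attP site and extract all four genotypes, matched for age and sex. Divide your line's heterozygote/homozygote pigment ratio by the empty reporter's ratio. A result clearly above 1, allowing for error in all four readings, indicates pairing-sensitive silencing. Until then, leave the question open.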